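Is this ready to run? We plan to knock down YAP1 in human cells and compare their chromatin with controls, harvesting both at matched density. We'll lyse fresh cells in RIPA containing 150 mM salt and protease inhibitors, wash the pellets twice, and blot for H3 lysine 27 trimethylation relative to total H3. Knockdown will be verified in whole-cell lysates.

Unequal crowding is the usual worry with YAP1, but you're matching density. You are also washing a complex before measuring it, which can shed loose components and make them seem scarce. That can happen to YAP1 on chromatin, although labs' experiences differ, so anyone blotting it there should check against imaging and DSP-crosslinked cells.

Such loss requires a weakly held target, however. Yours is a covalent mark on a core histone, which stays wrapped in DNA at this salt concentration, and your only YAP1 measurement involves no fractionation. Go ahead without crosslinking, wash as planned, and normalise the methylation signal to total H3.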